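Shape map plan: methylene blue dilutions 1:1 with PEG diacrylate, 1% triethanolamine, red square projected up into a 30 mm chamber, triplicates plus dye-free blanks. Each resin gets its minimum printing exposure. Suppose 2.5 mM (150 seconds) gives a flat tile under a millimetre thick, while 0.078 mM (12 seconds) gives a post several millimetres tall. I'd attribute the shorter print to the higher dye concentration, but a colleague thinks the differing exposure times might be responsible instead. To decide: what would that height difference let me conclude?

The height difference would support the conclusion that more methylene blue confines curing to a thinner layer. The exposure times do not explain it.

For any one resin, a longer exposure cures deeper, because dimmer regions farther from the window have time to reach the gel threshold. Here the concentrated resin gets 12.5 times the exposure and still gives the shorter print, so the timing works against the observed difference. Giving both 150 seconds would make the dilute post taller, while giving both 12 seconds would leave the concentrated resin without a print.

Absorption readily accounts for the shapes. Methylene blue starts polymerisation with triethanolamine, but it also shades the resin above it. Taking a rough absorption coefficient of 50,000 to 80,000 per molar per centimetre, red light falls tenfold within about a tenth of a millimetre at 2.5 mM, compared with about two millimetres at 0.078 mM. Both distances double if those concentrations are quoted before the 1:1 mixing, and dye aggregation shifts them somewhat, but they still fit a thin tile and a post several millimetres tall. Neither print approaches the 30 mm chamber limit.

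Run the map as planned, recording mean height and spread for each triplicate alongside its concentration and exposure. The dye-free blanks should stay liquid, and the intermediate dilutions should give progressively taller prints as the dye concentration falls.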